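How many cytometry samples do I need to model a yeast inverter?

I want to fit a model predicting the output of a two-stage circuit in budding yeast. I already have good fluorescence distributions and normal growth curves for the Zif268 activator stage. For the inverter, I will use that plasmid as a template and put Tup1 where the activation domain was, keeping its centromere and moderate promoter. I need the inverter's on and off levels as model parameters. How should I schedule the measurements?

The usual route is to convert the working activator and plan sampling straight away, but that assumes the resulting strain will grow. Zif268 linked to Tup1, or to the Sin3 C-terminus, can give no colonies worth picking even after a week, including at moderate expression from a centromeric plasmid. Your activator's growth curves do not cover this, and no sample size will fix it.

A nine-base recognition site is expected roughly 90 times in yeast, from 2G/4^L for genome size G and site length L. Delivering a corepressor to such places probably turns off something essential. Use TetR, whose operator is 19 bases long and whose fusions to those domains grow normally.

Here is the order I would work in.

1. Clone TetR, then a linker with the SV40 nuclear localisation signal, then Tup1, all behind the HAC1 promoter. Cyc8 or Mig1 residues 123–504 would also serve, but Sin3's C-terminus gives a much smaller range.
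2. Make the output promoter by inserting four tet operators into the TEF1 promoter.
3. Transform the final circuit strain, because tolerance can depend on background. Schedule cytometry once colonies appear, normally within three days.
4. Take the on level from the operator-containing promoter without repressor, since the insertions themselves may shift expression.
5. Take the off level from single-cell distributions with repressor present. Anticipate a drop of around a hundredfold and a bright minority approaching a tenth of cells, perhaps from plasmid loss. Model that minority separately.
6. Verify that 50 µM tetracycline restores output across the population. Then use the variation among independent transformants to choose your replicate number.

Do not count on rescuing Zif268 with the Mig1 C-terminus, which permits growth but can produce mixed on and off populations. The case against Zif268 is qualitative and narrow, and does not condemn longer zinc-finger arrays. If you want one, build it beside the TetR version and check growth first.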